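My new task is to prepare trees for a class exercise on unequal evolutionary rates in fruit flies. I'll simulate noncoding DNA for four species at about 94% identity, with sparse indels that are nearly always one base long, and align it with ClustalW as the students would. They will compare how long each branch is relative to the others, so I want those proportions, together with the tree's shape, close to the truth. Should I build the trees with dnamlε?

I need to be clear about what I am asking the gaps to do. It is tempting to say that dnamlε uses more of the data and must therefore improve everything. After ClustalW, that is false even for sequences this alike. Alignment errors eliminate its advantage in choosing the correct pairing of species. I suspect the aligner stacks bases with no common ancestor, forcing the model to explain changes that never occurred. For an exercise on branching order alone, I would treat gaps as missing.

These students need branch proportions, though. On a measure combining relative lengths with topology, the indel model's advantage outlasts automatic alignment, and I can expect roughly 10% less error at this divergence. Discarding the gaps would give that up.

Gap length is the other deciding fact. With mostly three-base indels, or a tail of longer ones, I would code gaps as missing for this purpose too. Mine will nearly all be single bases.

I'll run dnamlε on the ClustalW alignments, divide each branch by its tree's total length, and give the class those proportions.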